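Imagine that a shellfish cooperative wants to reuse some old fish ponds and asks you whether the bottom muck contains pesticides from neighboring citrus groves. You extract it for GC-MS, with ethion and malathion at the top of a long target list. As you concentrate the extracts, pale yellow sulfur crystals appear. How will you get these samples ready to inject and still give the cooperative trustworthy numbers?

Start by picking the right size of copper: high-purity granules, 10–40 mesh, which look like coarse sand. Of everything I say today, remember that size.

Some of you have read that copper attacks ethion and malathion, as well as diazinon and heptachlor. You were reading about fine powder. Predict the behavior of granules from that, and you may be too pessimistic by tens of percentage points. From clean solvent, you should get back a little under nine-tenths of each, even after overnight refrigeration. Granules expose less surface, which probably explains it, although washing and cold may contribute. So skip nothing.

At the bench, you activate the metal with concentrated hydrochloric acid. Then come nine rinses, three of ultrapure water, three of methanol and three of dichloromethane, in that order. Spoon in roughly half a teaspoon and watch it darken. Keep going until a fresh spoonful stays shiny. Put the vial in the fridge until morning, and add more if you find further darkening.

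Why not play safe with tetrabutylammonium sulfite? Because you would work harder for no overall benefit. A typical compound does about as well, but the unlucky minority tends to do worse. Whenever you compare cleanups, look at the 10th percentile, because the median hides those casualties.

Granules can have casualties too, so test your whole list in triplicate. Add internal standard after cleanup, normalize to it, and take treated over untreated, times 100. Run a treated blank to catch phthalates and adipates. If those four pesticides land well below 80%, question your particle size, leftover acid and dose first.

Finally, the evidence here is slim. It covers isooctane at around 1 ng/µL and promises nothing for pond muck, other solvents, much lower levels, warming or longer storage. Spike a real extract, subtract what was already there, and see what comes back. Then check m/z 64 and 256 to be sure the sulfur has left.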